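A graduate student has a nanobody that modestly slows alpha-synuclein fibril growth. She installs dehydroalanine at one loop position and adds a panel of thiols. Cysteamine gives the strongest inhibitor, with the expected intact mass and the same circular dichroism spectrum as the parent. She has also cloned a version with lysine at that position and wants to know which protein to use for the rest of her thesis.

**1. Which comparison must come before her choice?**

She should assay the adduct directly against the lysine version in a single dilution series, including the parent and a portion of the lysine version exposed to both reactions. That portion reveals whether processing alone improves inhibition. Meanwhile, she should credit the gain only to the chemically made nanobody.

**2. Why are similar side chains and clean spectra insufficient?**

Passing through dehydroalanine erases the residue's handedness, so her product contains D and L epimers. Expressed lysine is entirely L. An active D epimer or a slightly rearranged loop would escape both of her quality checks, and lysine could miss the whole benefit even after treatment. These explanations remain hypotheses, and the evidence is too narrow to predict her outcome.

**3. What would justify choosing lysine?**

It must reproduce both the concentration dependence and the mechanism. She should fit unseeded curves for the products of the elongation rate constant with each nucleation rate constant, k₊kₙ and k₊k₂, then measure elongation separately with about 30% preformed seeds.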